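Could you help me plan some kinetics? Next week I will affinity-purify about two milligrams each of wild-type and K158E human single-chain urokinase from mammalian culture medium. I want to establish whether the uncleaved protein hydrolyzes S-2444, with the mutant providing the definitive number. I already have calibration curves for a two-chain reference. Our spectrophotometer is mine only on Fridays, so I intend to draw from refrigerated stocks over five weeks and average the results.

The most important change is to keep both stocks inhibited between Fridays. Although plasmin cannot readily activate K158E, urokinase seems able to cleave it after the glutamate, exposing the usual activating N terminus. Over a month, expect unprotected mutant activity to rise a fewfold and wild-type activity roughly tenfold. Your average would largely reflect enzyme formed in storage.

1. As soon as dialysis ends, put both proteins in PBS, pH 7.4, containing 10 mM benzamidine. Arrange a first measurement that day.

2. Each Friday, concentrate one aliquot with the inhibitor still present. Then pass it through size exclusion into plain buffer, avoiding the late benzamidine fractions, which would suppress your rates.

3. Go directly to the instrument. Use 100 nM protein and 50 µM S-2444 at 37 °C, with replicates, a blank, and your reference. Throw away unused eluate.

4. Run reduced and unreduced samples on gels every time, because the column leaves full-length two-chain enzyme in your sample. Reduced bands around 36 and 24 kDa mean activation. Unreduced bands around 38 and 20 kDa mean cutting at Lys135/Lys136, which is not itself activating.

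5. Compute the apparent active fraction, f = v / [kcat × E × S / (KM + S)]. Here v is the blank-subtracted rate in concentration per second, E is total enzyme concentration, and S is substrate concentration. Use your reference's constants, which should be near 8.5 per second and 44 µM.

6. Graph f by week before averaging. An increase exceeding replicate error calls for new protein, even with clean gels. If fresh protein gives no signal above the blank, state an upper limit.

7. To test for a foreign protease, purify a catalytic serine-to-alanine variant identically and store it beside portions of your proteins, all uninhibited. It should stay whole unless contaminated. Tryptic peptides cut after Glu158 would support cleavage at the mutated site.

Mutant activation rests on small rate changes and mass spectrometry, and five weeks of protection is not established. Your weekly graph is the check on your own batch.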